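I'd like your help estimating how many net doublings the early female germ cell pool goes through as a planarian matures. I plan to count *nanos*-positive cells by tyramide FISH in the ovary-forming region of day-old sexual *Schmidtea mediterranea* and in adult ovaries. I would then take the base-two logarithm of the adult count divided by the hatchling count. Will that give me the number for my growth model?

Check your denominator first. Only around 40% of those hatchling cells show the germ cell and neoblast marker *piwi-1*, and I strongly suspect the rest aren't germline. Adults have no similar surplus, so your estimate would fall a little over one doubling below one based on double positives.

Stain day-old animals for both transcripts, making sure neighboring neoblasts at that depth show *piwi-1*. Don't substitute *klf4l*, which drops almost half the female double positives. If many cells lack *piwi-1*, give the double-positive count the first shot as your denominator, and list the remainder separately.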